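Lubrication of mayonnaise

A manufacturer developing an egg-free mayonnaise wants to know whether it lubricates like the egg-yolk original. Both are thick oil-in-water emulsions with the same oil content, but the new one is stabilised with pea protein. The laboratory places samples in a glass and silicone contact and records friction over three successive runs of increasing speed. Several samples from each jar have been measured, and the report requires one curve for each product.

Most analysts would discard the initial run as bedding-in and average the remainder. With an emulsion, this risks keeping only the measurements of damaged material. Rubbing can apparently join droplets into an enduring oil film, and the resulting drop in friction need not be equal for yolk and pea protein.

Represent each mayonnaise instead by the mean and standard deviation of its initial runs, each from a newly loaded sample with identical resting time and no previous sliding. Compare these curves at the boundary peak and at speeds fixed beforehand. Check unsmoothed traces for dips, which may signal damage within the initial run.

Average the second runs and the third runs as two further curves. For each sample, express the decline in peak friction from run one to run three as a fraction of the run-one peak. A slight decline without narrowing or dips suggests resistance to shear.

This reasoning rests mainly on model cheese spreads. Verify it for mayonnaise by examining droplets before and after rubbing, and use a stable Newtonian oil to check for surface drift.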